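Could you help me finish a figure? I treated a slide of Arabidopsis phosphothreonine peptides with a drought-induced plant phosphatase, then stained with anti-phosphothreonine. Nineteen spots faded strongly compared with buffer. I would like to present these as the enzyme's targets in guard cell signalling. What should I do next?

Call them candidates for now, because enzyme sitting on a peptide can block your antibody without removing phosphate. Repeat the slide with an equal concentration of catalytically inactive mutant, and follow up any spots that still fade, since they could reflect binding or contamination. Stain a treated slide for the phosphatase itself to see whether it stays on those spots. Most importantly, incubate soluble versions of your best hits with enzyme, alongside a random non-hit and a known substrate. Name a peptide as a substrate once HPLC shows its dephosphorylated form accumulating over time.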